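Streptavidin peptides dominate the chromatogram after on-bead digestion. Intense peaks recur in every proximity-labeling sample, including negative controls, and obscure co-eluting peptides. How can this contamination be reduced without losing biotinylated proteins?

Switch to protease-resistant streptavidin beads, since trypsin is digesting the streptavidin along with your sample. In order of preference, the options are:

1. Buy resistant beads or modify your own. A simple version is to acetylate the lysines with sulfo-NHS-acetate in amine-free buffer, quench and wash before capture. Digest on-bead with Lys-C alone, then remove the beads before adding trypsin, because the arginines remain cleavable. Beads modified at both lysine and arginine tolerate trypsin directly.
2. Use fewer beads. Titrate over a fourfold to eightfold range against fixed lysate, and choose the smallest amount that clears biotinylated proteins from the flow-through. Removing free biotin first often reduces the amount needed.
3. Shorten the on-bead step. Digest for about an hour at room temperature with 0.4 µg trypsin in no more than 2 M urea, then reduce, alkylate and finish digesting the supernatant overnight.

If those fail, elute in SDS sample buffer with 2 mM biotin at 95 °C for ten minutes, run a short gel, and excise everything above the streptavidin monomer near 15 kDa. This sacrifices small proteins and may leave some streptavidin oligomers.

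Compare old and new methods on one split lysate, checking streptavidin peak areas and known interactors, since modification can reduce binding capacity. An exclusion list saves sequencing time but won't relieve ion suppression.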